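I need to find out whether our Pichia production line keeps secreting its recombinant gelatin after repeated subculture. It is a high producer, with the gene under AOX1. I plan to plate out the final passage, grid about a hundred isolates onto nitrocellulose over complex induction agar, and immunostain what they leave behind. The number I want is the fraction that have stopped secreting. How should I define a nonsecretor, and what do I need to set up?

A membrane records whatever product reaches it, whether or not I meant to induce the cells. So my reference for "not secreting" has to be something that cannot make gelatin.

My first thought was the starting line on agar without methanol. But an albumin-secreting MutS strain, in dense patches on buffered complex agar, stains as strongly with no added methanol as with 1%. I can't assume our gelatin line does the same, so I'll check. If it did, I would be defining zero with a fully stained patch, and healthy isolates would look as though they had lost production.

I therefore need our host carrying empty vector. It goes on every membrane, alongside the unpassaged line as a positive control.

First I'll replicate those two strains onto three plates: one inducing, one without methanol beside it, and one without methanol, sealed and incubated elsewhere. I'll wash off the cells, stain the membranes together, and photograph them early and late.

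If our line exceeds the empty-vector patch only on the inducing plate, omitting methanol works as an additional control. Staining on the neighboring plate but not the isolated one would make me suspect vapor. Staining on the isolated plate would mean the signal needs no added methanol, which rules that control out. If an early difference fades later, the stain is saturating.

I expect a little color from host phosphatases if I develop the phosphatase conjugate for long. If the empty-vector patch is properly dark, I'll fix the background before going on.

For the real grid, an isolate counts as secreting when it is darker than the empty-vector patch on its own membrane. The apparent loss is the number that grew but fail that test, divided by the total that grew. I'll check isolates from both groups by Western blot of their supernatants, and I'll start by requesting the empty-vector strain.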